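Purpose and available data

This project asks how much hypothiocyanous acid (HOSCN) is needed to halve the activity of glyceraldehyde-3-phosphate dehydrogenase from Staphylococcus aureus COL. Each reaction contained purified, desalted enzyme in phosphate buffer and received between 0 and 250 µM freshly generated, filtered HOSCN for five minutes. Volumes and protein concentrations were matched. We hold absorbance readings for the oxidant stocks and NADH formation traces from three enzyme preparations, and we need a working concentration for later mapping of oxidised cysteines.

We will use an ordinary concentration-response analysis. Choosing an HOSCN dose needs extra care when the endpoint is bacterial growth, because COL stalls in LB at concentrations that do little in supplemented RPMI, the reverse of what their thiol contents suggest. Whether medium components or cell physiology cause that difference is unknown. These reactions contain purified protein in phosphate buffer, with neither growth medium nor cells, so neither explanation can operate. No comparison of media is required.

1. We will calculate each stock's molarity from its bleaching of 2-nitro-5-thiobenzoate, using ΔA412 × dilution factor / (2 × 14,150) for a 1 cm path. Multiplying by the fraction of the reaction volume supplied by the stock gives the starting dose.

2. We will fit the initial linear portion of each trace at 340 nm and subtract any background slope.

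3. Each rate will be divided by the rate of the zero-dose reaction from the same enzyme preparation, giving the fraction of activity remaining.

4. We will plot that fraction against dose and fit a decreasing curve separately for each preparation, inspecting the residuals for systematic misfit.

5. We will read off the dose leaving half the activity. If the measured points do not bracket it closely, we will repeat the series with more suitable spacing.

6. We will report all three estimates, their geometric mean and its confidence interval. The protein concentration, pH, temperature and five-minute exposure will be stated, because the extent of inactivation depends on them.

7. We will confirm the selected dose in a fresh reaction and use those same conditions to prepare protein for cysteine mapping, alongside an untreated control.

The resulting value will be reported as the concentration that halves the isolated enzyme's activity in this buffer.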